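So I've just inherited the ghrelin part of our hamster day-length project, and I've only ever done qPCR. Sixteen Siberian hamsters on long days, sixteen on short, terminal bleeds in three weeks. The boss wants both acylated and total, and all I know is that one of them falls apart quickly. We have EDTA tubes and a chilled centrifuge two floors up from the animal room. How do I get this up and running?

Acylated ghrelin is the fragile one, because blood esterases remove its acyl group within minutes. Collect straight into EDTA plus the inhibitor AEBSF, keep it on ice, and acidify the plasma. With that done, two floors is no problem.

1. Order AEBSF and the ELISAs now. Rat/mouse acylated and total kits are your best bet, but ask suppliers for Siberian hamster data. Thirty-two samples in duplicate fit one plate, so buy two of each to cover a pilot. If no total kit works, measure acylated and des-acyl separately and add them.
2. Fix the sampling conditions. Ghrelin follows feeding and time of day, so agree on a consistent point in the light cycle and the same food access for both groups. Use one anesthetic, alternate groups and record body weights.
3. Prepare chilled, labeled tubes on the day. Add 10 µL of 100 mg/mL AEBSF per mL of expected blood, giving 1 mg/mL. Follow the kit's inhibitor and acid instructions if they differ, checking that both kits accept the same treatment.
4. Bleed, invert gently and put the tube straight on ice. Expect roughly 0.5 to 1 mL by cardiac puncture, with less from the smaller short-day animals.
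5. Spin within 30 minutes at about 2,000 × g for 10 minutes at 4°C. Recruit a colleague to carry small batches upstairs and process them.
6. Add 5 µL of 1 M HCl per 100 µL of separated plasma, never to whole blood. Freeze at least three aliquots on dry ice and store at −80°C.
7. Assay freshly thawed aliquots with both groups on each plate, using the recommended logistic curve fit.

Rehearse everything next week on spare hamsters, ideally three or four fed and as many fasted, if your animal protocol allows. Check that twofold dilutions give corrected values within about 20% and that acylated reads well below total. A kit for another species could pass these checks while reading mostly background, so also look for clearly higher ghrelin after fasting. If that rise is missing, check the fast length and sample handling, then try another kit before trusting a finding of no day-length effect. Borrow an ELISA regular for the pilot, since plate washing is the main skill qPCR won't have taught you.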